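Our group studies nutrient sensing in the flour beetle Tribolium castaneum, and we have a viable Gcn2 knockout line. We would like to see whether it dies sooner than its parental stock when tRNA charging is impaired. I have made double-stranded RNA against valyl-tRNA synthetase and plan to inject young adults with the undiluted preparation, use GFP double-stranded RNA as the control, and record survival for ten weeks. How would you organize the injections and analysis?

Spend your first beetles on a dilution series. Tribolium has a strong systemic RNAi response, and undiluted material could remove so much synthetase that intact Gcn2 offers no advantage. Both lines would die together even if the pathway normally protects them.

Inject parental adults with a fixed volume of stock or of successive tenfold dilutions. Look for a concentration that trims mean survival over your observation period by around a fifth, diluting further if all are rapidly lethal. That target comes from sparse nematode evidence, so check it by using two neighboring concentrations in the main experiment.

Inject both lines on the same days, matching age and sex, with GFP controls at each concentration. Verify equal transcript depletion by qRT-PCR.

Use a log-rank test between the treated lines. Also compare 1 − (treated mean survival / GFP mean survival), using means restricted to ten weeks because most controls will still be alive. Rapid, matching mortality calls for further dilution, whereas no excess mortality calls for more RNA.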